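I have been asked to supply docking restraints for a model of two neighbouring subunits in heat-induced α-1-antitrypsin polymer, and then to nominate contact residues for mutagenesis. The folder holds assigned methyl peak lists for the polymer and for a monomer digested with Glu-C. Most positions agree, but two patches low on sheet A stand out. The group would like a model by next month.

Before I call those patches contacts, I need to ask which sample moved. Glu-C cuts at P5–P4, so this monomer is missing four residues of inserted strand. That alone shifts methyls in just this region by up to about 0.3 ppm. Docking would happily build an interface around the artefact, and we would mutate the wrong residues.

So I first need monomer cut at P1–P1′, which means chymotrypsin. I'll request plenty of labelled protein, because much will be stuck in covalent complex. After a pilot, I'll digest overnight at 37 °C with two moles of bovine enzyme per three of antitrypsin, add inhibitors, and recover the free cleaved form by anion exchange.

Then I'll record it in the polymer's buffer and at its temperature, carry the assignments over, and recalculate Δδ = √[ΔδH² + (ΔδC/4)²]. Anything that vanishes comes off my restraint list. If nothing survives, I'll tell the group that the subunit has the fully inserted conformation and that these shifts cannot locate a contact surface.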